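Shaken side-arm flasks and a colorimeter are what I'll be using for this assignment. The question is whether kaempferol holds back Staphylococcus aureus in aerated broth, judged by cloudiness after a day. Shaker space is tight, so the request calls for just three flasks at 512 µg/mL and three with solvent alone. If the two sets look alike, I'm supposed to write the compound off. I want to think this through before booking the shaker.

Turbidity in kaempferol-treated S. aureus broth does not fall steadily with dose. It drops within a narrow window and comes back at two to four times the minimum inhibitory concentration. My colorimeter measures turbidity just as a plate reader does, so cloudy flasks at 512 µg/mL would leave every lower dose unanswered. Since labs disagree in their results, I need to see the pattern for our strain.

That means seven twofold levels from 8 to 512 µg/mL, with equal DMSO and about 5 × 10^5 CFU/mL in each. I can save space by running one complete series on each of three days, always with growth and solvent controls. Each level needs a sterile kaempferol blank incubated alongside it, because undissolved compound scatters light too. After 20–24 hours at 37 °C, I'll read every flask, subtract its blank, and plate for counts if inhibition fades at the upper doses.

I'll book three runs, and call kaempferol inactive in this range only if all seven levels allow growth.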